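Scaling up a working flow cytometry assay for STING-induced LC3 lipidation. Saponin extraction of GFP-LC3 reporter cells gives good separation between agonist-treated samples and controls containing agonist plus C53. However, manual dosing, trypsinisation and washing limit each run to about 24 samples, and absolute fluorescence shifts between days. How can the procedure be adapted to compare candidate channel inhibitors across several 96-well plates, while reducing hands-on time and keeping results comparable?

I'd keep the assay, process everything in plates and normalise within each plate.

1. Dose by multichannel from a master dilution plate, matching DMSO and staggering plates. Add C53 and candidates after STING reaches the Golgi but before lipidation, roughly 30 to 60 minutes after agonist. Earlier C53 can block trafficking while sparing phosphorylation, mimicking channel inhibition. This may vary between systems, so image both timings first.
2. Give every plate six wells each of vehicle, agonist and agonist plus C53.
3. Detach with 30 µL trypsin, quench and transfer to V-bottom plates. Spin at 400 g for five minutes.
4. Keep your saponin conditions, timed identically, then wash and acquire by autosampler. Validate post-extraction fixation if plates must wait.
5. Scale median GFP between agonist (0% inhibition) and agonist plus C53 (100%), and track instrument drift with beads.

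Pilot one control plate, aiming for Z′ above 0.5. Check hits for viability, unextracted GFP and preserved phospho-STING, and image STING's Golgi arrival and exit. If harvesting remains limiting, image GFP-LC3 puncta directly in plates.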